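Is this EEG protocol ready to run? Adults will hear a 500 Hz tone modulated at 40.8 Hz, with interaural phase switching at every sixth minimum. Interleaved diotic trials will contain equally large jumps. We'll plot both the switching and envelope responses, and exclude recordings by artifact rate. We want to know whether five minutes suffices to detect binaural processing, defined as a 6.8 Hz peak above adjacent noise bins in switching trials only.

The usual concern is that either ear alone could register the jumps, but your matched diotic trials cover that. I also looked at your locked rates, since responses that coincide in frequency are measured as one. The sixth switching harmonic lands on 40.8 Hz, and probably accounts for the modestly larger envelope peak seen with regular switching. That misleads people who compare this peak across conditions to judge recording quality, and they are safer near 80 Hz.

For it to mislead you, some decision would have to depend on that bin. Yours depend on artifact rates and on 6.8 Hz, where a steady 40.8 Hz response and its harmonics contribute nothing. Your plotted envelope peaks may well differ, but that cannot change whether you detect the switching response in five minutes. Run it as written.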